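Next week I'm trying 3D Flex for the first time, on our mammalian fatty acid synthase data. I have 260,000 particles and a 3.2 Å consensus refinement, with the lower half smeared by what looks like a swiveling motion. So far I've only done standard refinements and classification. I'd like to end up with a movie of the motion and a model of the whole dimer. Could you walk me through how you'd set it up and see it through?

I'd use 3D Flex for the movie and build mainly into local refinements of each half, because the swivel may be too large for it to capture fully.

1. Refine a clean stack in C1, since the motion can break the twofold symmetry. Run 3D variability at about 8 Å, and classify out very different swivel states for separate treatment.

2. Run Flex Data Prep with a training box of about 128 pixels.

3. In Mesh Prep, start with about 20 tetrahedral cells and a mask enclosing all the smeared density. If the halves later drag on each other, segment the mesh so they join only at the waist.

4. Train with two latent dimensions and otherwise default settings, allowing several hours. Lower the rigidity if little moves, and raise it if domains stretch. Adjust centering so the coordinates spread over roughly ±1.5.

5. Use Flex Generate for about 40 frames through well-populated latent space, and record them in ChimeraX. Check the extremes against ordinary reconstructions of those particles, since even wrong motions look convincing.

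6. Run Flex Reconstruct and compare it with the local refinements, using soft masks overlapping at the waist. Compare unmasked half-map FSCs too, since tight masks can hide overfitted background noise. If the Flex curve is clean, build wherever its density is better. If it alone shows a high-resolution plateau or rise, use that map only to fit mobile domains, filtered to their local resolution and well short of the onset, then refine against the local refinements with reference restraints.

7. Fit the porcine crystal structure or AlphaFold domains, refine each half, and assemble them in one well-populated class. Omit unseen ACP and thioesterase domains, and deposit the component maps alongside any composite.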